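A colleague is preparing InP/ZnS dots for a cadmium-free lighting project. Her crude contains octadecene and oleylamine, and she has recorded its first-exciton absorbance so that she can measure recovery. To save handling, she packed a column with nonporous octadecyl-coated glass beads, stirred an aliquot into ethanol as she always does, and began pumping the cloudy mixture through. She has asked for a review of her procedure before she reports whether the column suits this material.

A low recovery from this run could wrongly be blamed on indium phosphide or the packing, when the loading solvent is the first suspect. Cloudiness shows precipitation, but precipitated dots do not attach unaided. Retention comes from dot-bearing oil spreading over the beads, and ethanol leaves less of that oil.

She should repeat the run with methanol, which does not mix with the oil. This approach is established only for one CdSe/ZnS formulation, so a vial test comes first. Crude shaken with methanol and beads should give fluorescent bead coatings under ultraviolet light, without loose flocs or floating drops.

If it does, she should condition and load with methanol, keeping the band within three quarters of the bed. Taking VE as the volume that clears 99.5% of a dye pulse, she should rinse with 2 VE of methanol and only afterward with 0.5 VE of ethanol, the stronger extractant. She can then elute with hexane. Recovery is product absorbance times volume divided by feed absorbance times volume, with both peaks corrected for dilution.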